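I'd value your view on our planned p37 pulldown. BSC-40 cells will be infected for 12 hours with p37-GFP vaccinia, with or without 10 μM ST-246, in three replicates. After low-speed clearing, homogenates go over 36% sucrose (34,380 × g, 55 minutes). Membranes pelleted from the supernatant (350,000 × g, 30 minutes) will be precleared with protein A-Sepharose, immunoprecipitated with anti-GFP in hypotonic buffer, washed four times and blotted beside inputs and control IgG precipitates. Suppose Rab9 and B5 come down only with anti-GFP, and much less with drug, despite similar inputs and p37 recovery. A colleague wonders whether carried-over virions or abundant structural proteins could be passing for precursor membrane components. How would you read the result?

Carryover deserves consideration because ST-246 blocks wrapping. Wrapped virions contain both p37 and B5, so they could give a drug-sensitive signal that control IgG would miss. However, vaccinia particles sediment at thousands of Svedbergs, roughly a centimetre per minute in dilute buffer at this force. Fifty-five minutes should clear them well from the overlying supernatant. Residual mature virions lack p37, and sticky structural proteins should also bind the preclearing Sepharose and control IgG beads. Neither readily explains specific, drug-sensitive Rab9 recovery.

Homogenization could shear off some wrapping membrane, which would escape the cushion and contribute B5. This is probably a minor pool beside cellular p37 membranes, although the blot cannot establish the stage of each vesicle.

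The hypotonic buffer also matters because, without detergent, it leaves membranes intact. Anti-GFP therefore captures whole vesicles with their resident proteins. This suits the question, but does not demonstrate direct binding.

The result supports the presence of Rab9 and B5 on p37-containing membranes, consistent with wrapping precursors, and a reduction of that association by ST-246. Similar inputs and p37 recovery argue against reduced expression or capture. Virion carryover is an unlikely explanation, and blotting for a core protein would address the colleague's question directly.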